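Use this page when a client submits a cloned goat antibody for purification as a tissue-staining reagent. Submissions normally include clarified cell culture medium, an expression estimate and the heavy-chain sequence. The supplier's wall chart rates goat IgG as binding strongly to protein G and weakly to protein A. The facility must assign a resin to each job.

1. Identify the subclass, because species ratings often describe serum mixtures. Recombinant black flying fox IgG1, for example, purifies on either resin although flying fox serum prefers G.
2. Seek binding information for that subclass. Failing that, align its Fc with human IgG1 and compare each ligand's CH2–CH3 contacts, since these govern capture.
3. Pilot protein A if its footprint is largely conserved. Sequence only predicts binding, and bat behaviour proves nothing for goats.
4. Follow heavy chain through load, flow-through and eluate. Choose G if substantial intact antibody stays unbound below capacity.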